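A hasty reader dismisses faint antibody staining in a gene-edited mouse as background. Yet an edit that wrecks the start of a gene can leave some protein, probably because cells begin reading further along. A healthy animal then fails to prove the protein unnecessary.

Speech researchers have a similar difficulty. Software set to erase the natural wobble in vowels, as speakers hear themselves through headphones, can leave much of it, probably through tracking and filtering errors. Unchanged speech corrections then seem to owe nothing to hearing. In both fields, a reduction is mistaken for a removal.

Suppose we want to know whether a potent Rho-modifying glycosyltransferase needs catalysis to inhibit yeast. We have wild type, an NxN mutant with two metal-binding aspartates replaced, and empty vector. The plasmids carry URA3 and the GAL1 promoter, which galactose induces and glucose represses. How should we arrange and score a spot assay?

This plan has two supposed zeros. The mutant resembles the edited gene, and glucose resembles the software setting. Since a few enzyme molecules can modify many targets, either remainder could matter. Such enzymes can inhibit yeast even on glucose, probably through promoter leak, while on galactose the mutant can stop growth too, probably through residual catalysis. Scoring galactose alone would make catalysis look irrelevant.

The informative plate may therefore be glucose, so don't treat it as a loading control. Grow fresh transformants in selective glucose medium, adjust to an OD600 of 1.0, and spot 4 µL of fivefold dilutions on both sugars. After three to five days at 30°C, compare each construct with vector, glucose first. If only wild type struggles there, that supports catalytic dependence even when both fail on galactose.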